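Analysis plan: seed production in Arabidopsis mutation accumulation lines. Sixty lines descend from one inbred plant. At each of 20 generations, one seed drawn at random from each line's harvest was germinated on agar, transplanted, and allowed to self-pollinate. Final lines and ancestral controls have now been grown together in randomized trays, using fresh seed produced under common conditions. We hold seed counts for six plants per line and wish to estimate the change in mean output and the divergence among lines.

We first considered whether the propagation procedure requires a change to the standard analysis. Such a concern arises in microbes passed through colonies, where many divisions separate transfers and always taking cells from one region selects for the traits favored there. Centers tend to give slower, more stress-tolerant descendants than edges, which is why whole colonies should be resuspended. Our lines were reduced to a single random seed in every generation, so that source of selection is absent. We will use the conventional analysis without a sampling adjustment.

1. Seed counts will be divided by the ancestral mean.
2. A mixed model will include ancestral or derived status as a fixed effect, with tray and line as random effects.
3. The difference between derived and ancestral means will be divided by 20 to give the change per generation.
4. Variance among derived lines, in excess of that among control families, will also be reported per generation.

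Both estimates will carry confidence intervals. Lines lost through sterility or failed germination will be listed.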